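How does a real effect come to look like nothing? I've been reading about bacterial heat output, where an additive can barely alter early growth yet strongly disturb a later phase. Two underlying changes can even cancel within one growth rate, so the phases and parameters need separate inspection.

I also read about testing Cas9 guides on plasmid injected into zebrafish embryos. Whole-embryo DNA makes good guides look weak, probably because unedited cytoplasmic copies swamp the edited nuclear ones. In both cases, one number covers parts that behave differently.

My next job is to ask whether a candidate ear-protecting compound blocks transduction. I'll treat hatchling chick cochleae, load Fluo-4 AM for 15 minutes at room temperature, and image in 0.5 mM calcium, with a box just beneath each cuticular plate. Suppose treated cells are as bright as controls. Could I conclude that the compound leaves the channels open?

My box also encloses several compartments, and any that ignore the treatment will drag the ratio toward one. The upper soma is crowded with mitochondria and vesicles that appear to trap dye. They would be my unedited plasmid, and the cytosol my nuclei. I could therefore clear a real blocker of having any effect.

Unlike the embryos, these cells need no fractionation, because I can separate the signals by position. The apical puncta stay bright when transduction stops, even after brief, cool loading, so I'll measure the lower half. I'll reslice whole-cell stacks lengthwise and box from halfway down to just inside the basal pole. I'll also break tip links in one group with 5 mM EGTA for five minutes before loading, which should roughly halve basal fluorescence.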